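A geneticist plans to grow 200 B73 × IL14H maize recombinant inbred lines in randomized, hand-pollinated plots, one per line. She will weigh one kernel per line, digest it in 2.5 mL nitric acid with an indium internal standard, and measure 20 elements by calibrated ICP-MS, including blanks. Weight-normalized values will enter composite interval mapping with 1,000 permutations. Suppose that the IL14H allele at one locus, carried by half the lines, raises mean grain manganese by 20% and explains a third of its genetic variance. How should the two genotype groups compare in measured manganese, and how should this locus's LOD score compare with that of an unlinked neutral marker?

It helps to follow what touches the kernel. It holds roughly a microgram of manganese, well above what trace-grade acid and clean plastic tubes should contribute, and digesting it whole avoids metal from a grinder. Nitric acid keeps manganese dissolved and off the walls. Leftover carbon and acid can alter instrument response, but indium, essentially absent from grain, corrects most of that. Any residual error would have to track genotype or approach 20% to bury this effect, and a few percent is more likely.

Weighing does something less obvious. IL14H is a sweet corn, so sugary1 will segregate, and starch-poor kernels can show higher concentrations simply because they weigh less. That could produce its own peak on chromosome 4. Unless your locus is linked to it, however, sugary kernels will fall about equally into both groups, and their contribution is already part of the remaining genetic variance. Kernel type makes an easy covariate.

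Taking one kernel from one plot adds noise, although hand pollination keeps out stray pollen. If roughly 40–70% of the measured variance is genetic, the locus explains about 13–23% of the total. Heritability would need to fall to around 20% to make detection marginal.

You should see the IL14H group average about 20% more manganese than the B73 group. With 200 lines, LOD is approximately −100 × log10(1 − R²), giving roughly 6–12, and perhaps more with cofactors. That comfortably exceeds a permutation threshold near 3, while an unlinked neutral marker will usually score below 1.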